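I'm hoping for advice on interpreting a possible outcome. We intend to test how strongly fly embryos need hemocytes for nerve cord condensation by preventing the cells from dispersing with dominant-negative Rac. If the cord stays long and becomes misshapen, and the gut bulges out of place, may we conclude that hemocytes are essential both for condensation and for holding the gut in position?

That outcome would show that hemocytes affect condensation, but it would not establish either claim of necessity. Your embryos would retain their hemocytes in the head, where the cells can carry on secreting and signaling. Embryos with none avoid the herniation, and their cords still shorten, though less than normal.

The evidence that trapping distorts the gut and cord is qualitative. Crowding or altered signaling might disturb the gut, which could then obstruct the cord, but that explanation is unproven.

I would add srp^AS embryos and inspect the head as well as the cord to make sure the cells are gone. Image roughly ten alongside ten controls and ten Rac embryos of the same age. For each, record where any hemocytes lie, how far the cord shortens, and whether the gut or cord is deformed.

If the bulging and near arrest appear only with Rac, attribute that extra damage to the trapping manipulation. Use those embryos to discuss why dispersal matters, and use the cell-free embryos to say how much condensation needs hemocytes.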